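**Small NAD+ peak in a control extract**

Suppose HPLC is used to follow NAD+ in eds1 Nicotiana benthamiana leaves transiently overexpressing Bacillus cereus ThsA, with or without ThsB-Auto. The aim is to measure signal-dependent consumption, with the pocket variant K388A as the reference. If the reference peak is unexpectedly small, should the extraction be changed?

Change the reference. K388A, like R371A, depletes more NAD+ in these leaves than unstimulated wild type, with no ThsB required. Better extraction cannot recover NAD+ consumed before harvest, and this baseline makes the signal's effect look too small.

Vet pocket variants by running extracts from mutant-only and wild-type-only patches side by side. Expect a smaller peak from K388A, which disqualifies it. Use catalytically dead ThsA N112A plus ThsB-Auto as the NADase-negative sample, and calculate signal-dependent loss against wild-type ThsA plus inactive ThsB-Auto E85Q.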